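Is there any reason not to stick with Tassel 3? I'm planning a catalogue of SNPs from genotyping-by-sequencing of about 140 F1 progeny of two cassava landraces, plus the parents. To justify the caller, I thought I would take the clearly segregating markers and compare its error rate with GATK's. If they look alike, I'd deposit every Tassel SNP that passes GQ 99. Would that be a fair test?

Count errors at the sites that don't segregate, too. In a cassava family, Tassel 3 at GQ 99 can give roughly 30 times more spurious SNPs than GATK 3.4 at GQ 20. The extras are at apparently monomorphic sites, so your test would pass Tassel and your catalogue would inherit them.

Drop unrelated plants, repeats and fixed non-reference sites. After GQ filtering, require calls in about 80% of plants. With no minor allele frequency (MAF) cutoff, sort each caller's sites by Ho, the heterozygous fraction of called plants:

- Below 0.2, count calls containing the minor allele as errors.
- From 0.2 to 0.8, count minor-allele homozygotes if MAF is at most 0.37, and homozygous parents otherwise.
- Above 0.8, count homozygous progeny.

Vary GQ until both callers give equally many calls in the 0.2–0.8 range, then compare class by class. This scoring hasn't been checked against independent genotypes. If Tassel has several times more SNPs below 0.2, or both callers have many, remove those sites before you deposit.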